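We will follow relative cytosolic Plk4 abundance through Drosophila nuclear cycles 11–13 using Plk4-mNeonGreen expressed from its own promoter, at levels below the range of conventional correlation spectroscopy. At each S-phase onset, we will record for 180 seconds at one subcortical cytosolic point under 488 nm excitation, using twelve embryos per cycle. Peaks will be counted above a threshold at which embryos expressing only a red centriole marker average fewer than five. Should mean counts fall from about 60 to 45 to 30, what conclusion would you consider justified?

The readout counts bursts of fluorescence as sufficiently bright molecules or complexes cross the focus. When these events are sparse, their frequency rises with concentration, provided that brightness and mobility stay similar. Sixty peaks in 180 seconds is one every three seconds, far longer than a diffusive transit, so overlapping events should not compress the counts.

Autofluorescent particles and detector noise could also produce peaks. However, embryos without mNeonGreen show what the absence of the reporter looks like, and they average fewer than five. Background would have to fall by about 30 counts to explain the trend. Subtracting even five leaves 55, 40 and 25.

Counts could also fall at constant abundance if Plk4 complexes became dimmer or slower, or if the optical path worsened. That would require a progressive change large enough to halve detection. Recording the same construct at the same cell-cycle phase and subcortical location makes this less likely than a fall in concentration, although it argues against assuming exact proportionality. Cumulative bleaching should be small because the illuminated spot is tiny compared with the shared cytoplasm that replenishes it.

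The justified conclusion is that cytosolic Plk4-mNeonGreen abundance at S-phase onset declines progressively from cycle 11 to cycle 13, with the peak-count index falling by about half. This is a relative measurement. It gives no absolute concentration and does not distinguish degradation from recruitment to the growing number of centrioles.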